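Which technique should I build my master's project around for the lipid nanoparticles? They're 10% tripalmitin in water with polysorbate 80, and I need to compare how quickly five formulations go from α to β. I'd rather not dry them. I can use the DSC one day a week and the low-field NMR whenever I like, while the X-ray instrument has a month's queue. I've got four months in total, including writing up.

Build it around DSC. It works directly on the wet dispersion and separates α, melting around 40 to 45 °C, from β, around 55 to 65 °C. Low-field NMR is more available, but water dominates the signal, and validating a polymorph fit could consume your four months.

Seal 10 to 15 mg in hermetic pans, with water in the reference. Melt at 80 °C, cool to 5 °C to crystallise, hold at your storage temperature, then scan at 10 °C/min. Plot α melting enthalpy per gram of lipid against holding time. Some α converts during heating, so keep the rate fixed and check once at 20 °C/min.

Spend the first DSC day finding the timescale. If conversion takes minutes, do the holds in the instrument. If it takes days, stagger the preparation so that samples of different ages are ready together. Aim for five ages in duplicate, and measure particle size if you can, since it affects both melting and conversion.

Book the X-ray now to confirm the peak assignments on wet samples of your fastest and slowest formulations. Use NMR as a supplement for total solids, and stop experiments by the end of month three.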